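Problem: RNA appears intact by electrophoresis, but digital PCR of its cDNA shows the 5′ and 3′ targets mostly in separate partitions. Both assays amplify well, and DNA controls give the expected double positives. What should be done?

Change the reverse transcription first, because the two ends are probably being copied into separate cDNA molecules. Random primers do this even on intact RNA, and many kits blend them with oligo(dT). Even oligo(dT) alone can lose linkage on long RNA.

1. For cellular transcripts up to about 3 kb, remake the cDNA using only one gene-specific primer just downstream of the 3′ target. Heat the RNA and primer at 65 °C for five minutes, chill, then use a processive, low RNase H enzyme such as SuperScript IV at 50 to 55 °C. For purified synthetic RNA, especially if longer, try one-step RT digital PCR first. It partitions the RNA before copying it, so no cDNA has to span both targets.

2. Compare old and new preparations below about 0.1 copies per partition, using Poisson correction for chance double positives. Most 5′ positives should now carry the 3′ target. With two-step, remaining 3′-only partitions suggest early termination, so extend the reaction or prime closer to the targets.

3. If 5′-only partitions persist in the new cDNA, suspect internal priming or cDNA breakage. Check that the mix contains no random primers or oligo(dT), which also binds internal A-rich stretches, pipette gently and omit any restriction digest. The fallback here is one-step.

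4. If the ends still separate, check for alternative transcripts by long-range RT-PCR or a northern blot. Sharp ribosomal bands don't prove that your transcript is intact or carries both targets.

Either method can make intact RNA look fragmented, and performance varies between labs, so include a full-length in vitro transcript, checked by electrophoresis, to show how much linkage is achievable. If you only need abundance, keep the present cDNA and quantify each target separately.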